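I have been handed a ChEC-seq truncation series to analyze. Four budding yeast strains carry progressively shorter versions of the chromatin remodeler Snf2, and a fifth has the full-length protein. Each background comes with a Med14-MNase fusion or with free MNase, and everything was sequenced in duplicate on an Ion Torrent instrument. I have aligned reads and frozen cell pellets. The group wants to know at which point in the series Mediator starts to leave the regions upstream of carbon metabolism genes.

A free-MNase track reflects how much enzyme a strain makes and how open its chromatin is, and each truncation could change both. If the control's upstream signal doubles after depth scaling, dividing by it would show me halved binding where nothing had left.

So I will first blot for both MNase proteins and overlay the scaled control tracks. If either comparison differs across strains, I need a reference inside each library. Transcription end sites should serve, since they are accessible, should lack Mediator, and saw the same digestion.

For each gene, U will be the signal in the 500 bp upstream of the start site, respecting strand, and T the signal in the 500 bp centered on the end site. I will convert to counts per million, average agreeing duplicates, calculate E = log2(U/T), and subtract the full-length strain's E.

Free MNase gets its own E, plotted alongside and never subtracted. If it moves as much as the fusion, I cannot claim lost binding. Selectively altered accessibility at gene ends would also rule this ratio out. It has had little validation, so I will report gene sets and ask for ChIP confirmation.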